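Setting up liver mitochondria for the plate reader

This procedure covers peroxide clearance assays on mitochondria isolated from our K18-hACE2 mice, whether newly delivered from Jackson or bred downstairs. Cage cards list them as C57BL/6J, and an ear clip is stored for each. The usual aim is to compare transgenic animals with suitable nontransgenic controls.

Most people would order C57BL/6J controls to match the cards. Those lack the redox enzyme NNT, while this partly SJL/J-derived line may retain it.

1. Test every clip by PCR for intact and deleted Nnt, because whole deliveries can carry intact copies and backcrossed colonies can stay mixed.
2. Expect full-length NNT only where an intact allele is found, because cards cannot predict it.
3. Match controls by genotype, so that NNT differences are not credited to the transgene.
4. Skip testing only when both parents are verified homozygotes, because inheritance is then certain.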